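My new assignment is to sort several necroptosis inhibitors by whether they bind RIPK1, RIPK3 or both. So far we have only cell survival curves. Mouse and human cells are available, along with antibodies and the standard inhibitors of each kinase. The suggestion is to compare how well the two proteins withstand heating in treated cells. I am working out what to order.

I need recombinant kinase domains from both species first. GSK′872 binds purified RIPK3, but I expect its melting curve in cells to overlap with vehicle, leaving me no positive control there. I will decide RIPK3 binding by SYPRO Orange melting of purified protein, with 30 µM GSK′872 as reference, and confirm by ADP-detection kinase assay, with 1 µM defining full inhibition. A compound negative in both probably spares the kinase domain, provided GSK′872 works in both. Heating cells remains useful for RIPK1, but unchanged RIPK3 will tell me nothing.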